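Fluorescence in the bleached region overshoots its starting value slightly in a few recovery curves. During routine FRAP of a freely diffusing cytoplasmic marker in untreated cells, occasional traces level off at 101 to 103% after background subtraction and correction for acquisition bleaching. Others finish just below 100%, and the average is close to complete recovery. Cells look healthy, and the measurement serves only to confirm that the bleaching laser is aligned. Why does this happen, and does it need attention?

This is normal measurement scatter and needs no attention. When true recovery is about 100%, noise in the prebleach baseline and bleaching correction, along with slight cell movement or focus drift, will put some plateaus just above it and others just below.

To finish the alignment check:

1. Confirm that the bleached spot matches your chosen region in the first postbleach frame. A fixed sample or fluorescent slide shows this best, because diffusion can't blur it.
2. Keep the traces above 100% as they are, since clipping or dropping them biases the average downward.

If you want tidier curves, average about ten prebleach frames. I'd only revisit the correction if plateaus became consistently high or kept climbing.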